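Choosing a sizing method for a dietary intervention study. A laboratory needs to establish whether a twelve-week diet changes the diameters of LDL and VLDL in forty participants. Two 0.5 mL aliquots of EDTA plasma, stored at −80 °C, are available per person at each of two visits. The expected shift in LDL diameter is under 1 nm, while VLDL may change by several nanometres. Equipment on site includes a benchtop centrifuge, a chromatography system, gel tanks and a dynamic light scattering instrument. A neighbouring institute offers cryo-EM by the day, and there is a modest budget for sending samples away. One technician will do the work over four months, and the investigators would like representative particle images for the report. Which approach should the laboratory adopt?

The laboratory should send samples for NMR lipoprotein profiling, which sizes both classes and is precise enough for small average LDL shifts across forty paired participants.

1. Confirm that the provider accepts EDTA plasma and reports both diameters.
2. Ship one unthawed aliquot per visit on dry ice, running all 80 in one randomised, blinded batch with a few duplicates.
3. Analyse changes within participants, noting that freezing can affect VLDL.
4. Book one cryo-EM day for illustrations, using three or four reserve pairs purified by size exclusion on Superose 6. A 35 nm vesicle column depletes LDL, and spin filtering alone can leave enough protein to hide it.

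If NMR is unaffordable, run native 2 to 16% gradient gels for LDL, with paired visits adjacent, and size exclusion followed by light scattering for VLDL. Light scattering on whole plasma cannot resolve the classes, and cryo-EM on every sample would be too slow and costly.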